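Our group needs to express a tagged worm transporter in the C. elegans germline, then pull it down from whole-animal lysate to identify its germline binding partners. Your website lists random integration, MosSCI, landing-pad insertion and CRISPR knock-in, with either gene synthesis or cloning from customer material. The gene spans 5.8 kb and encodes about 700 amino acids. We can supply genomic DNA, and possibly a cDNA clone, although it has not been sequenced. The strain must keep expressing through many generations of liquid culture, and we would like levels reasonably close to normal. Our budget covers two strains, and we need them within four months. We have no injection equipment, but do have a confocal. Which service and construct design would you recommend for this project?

We recommend single-copy landing-pad insertion of a synthesised coding sequence under the mex-5 promoter, with the tbb-2 3' UTR. Restricting the bait to the germline is what makes a whole-animal pull-down informative. MosSCI at a germline-permissive site is an equally sound but often slower alternative, whereas multicopy random integrants usually silence in the germline.

The coding sequence is only about 2.1 kb, so synthesis is practical and avoids both the unverified cDNA and the native introns. These may carry enhancers that drive expression in the intestine or elsewhere despite a germline promoter, adding somatic partners to your pull-down. We would optimise the sequence for germline expression, remove predicted piRNA sites and add about three synthetic introns. Tag it with similarly optimised GFP plus 3xFLAG, on a flexible linker at a cytoplasmic terminus free of sorting signals. This allows both confocal imaging and capture on anti-GFP nanobody beads.

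Use the second strain as a control, with the same tag on an unrelated membrane protein in the same compartment, and the same promoter, UTR and site. This identifies proteins that merely accompany germline membranes.

The compromise is that mex-5 gives moderate expression, which may not match your gene's normal level. If the transporter is already largely germline-specific, choose CRISPR knock-in instead, as it best preserves native levels and resists silencing. If it is also somatic, a knock-in would recover partners from those tissues too.

Four months should be feasible with both strains built in parallel, and you need no injection equipment. Please send the isoform, predicted topology and any expression data when ordering, so we can confirm the design and schedule.

On arrival, check localisation and, if a mutant has a germline phenotype, test rescue. Rescue does not show that the bait is confined to the germline, so also image whole animals at a long exposure. Compare with age-matched untagged worms at identical settings to tell real intestinal signal from gut autofluorescence. Freeze plenty of early stock, start each large culture from a recent thaw, and check fluorescence before harvesting synchronised young adults. If expression fades, a few generations at 25°C sometimes helps. For extraction, try about 1% DDM or digitonin on a membrane fraction, and avoid boiling gel samples, because transporters often aggregate.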